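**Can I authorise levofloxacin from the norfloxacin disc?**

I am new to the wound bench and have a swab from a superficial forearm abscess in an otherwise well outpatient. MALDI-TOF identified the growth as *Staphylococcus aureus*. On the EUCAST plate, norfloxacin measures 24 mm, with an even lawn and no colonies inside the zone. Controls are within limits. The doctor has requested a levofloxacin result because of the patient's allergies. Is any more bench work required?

**Best answer**

No, you can authorise it now. Report levofloxacin as "susceptible, increased exposure" (I), because the norfloxacin zone meets the EUCAST screening cutoff of 17 mm.

The time to hesitate is when a passing zone lies far below what the species normally produces. This happens with *S. pettenkoferi*, which usually measures about 36 mm and can be levofloxacin resistant in the low to middle twenties. For that organism, your reading would mean holding the report and measuring a levofloxacin MIC.

Your isolate is *S. aureus*, for which the screen is well validated and 24 mm is an unremarkable diameter. There is no unusually large starting zone to conceal a substantial loss of susceptibility. With a sound plate and acceptable controls, the standard inference applies and you need no confirmatory MIC.

Record the diameter, mark the screen negative and add your laboratory's usual dosing comment. If the doctor queries the letter I, explain that it means treatment is likely to succeed when exposure is increased, normally through the higher dosing regimen.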